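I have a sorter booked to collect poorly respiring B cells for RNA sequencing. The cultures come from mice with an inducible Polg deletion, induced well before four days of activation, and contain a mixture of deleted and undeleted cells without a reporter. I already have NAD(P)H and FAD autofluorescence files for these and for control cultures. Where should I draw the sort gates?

Most people would collect the cells with the brightest NAD(P)H and lowest FAD/(NAD(P)H+FAD), since acutely inhibited cells look that way. Here that could swap your sequencing groups. Activated B cells with chronically impaired mitochondrial DNA replication can keep resting-like NAD(P)H, putting them at the high end of the ratio.

Run a pilot before choosing gates. Equilibrate resting and activated cells from both genotypes for 45–60 minutes, with and without glucose. Match activation markers, since unactivated cells are also dim. Record both channels at constant temperature, add oligomycin titrated around 10 µM, and read to a plateau. A high starting ratio with little NAD(P)H rise suggests deficiency. About 5 µM FCCP should reverse the control response.

Then trial-sort high-ratio and low-ratio activated fractions at one fixed glucose concentration, because glucose can alter their separation. Check each for oligomycin response, Polg deletion and oxygen consumption. This matters because the reversal has limited support and other labs report mixed results. Sequence untreated cells from the validated gates.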